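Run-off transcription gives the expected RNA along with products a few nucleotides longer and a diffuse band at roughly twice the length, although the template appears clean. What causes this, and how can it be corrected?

Assuming T7 or a related polymerase, the likeliest cause is RNA self-priming: the transcript folds back and is extended, sometimes to nearly double length. Untemplated addition also contributes one or two nucleotides.

1. Limit RNA rebinding by stopping at 30 to 60 minutes and using less polymerase. A DNA oligo complementary to the RNA's 3′ end also helps.
2. Avoid template 3′ overhangs, which let polymerase copy the opposite strand. Use blunt ends or 5′ overhangs.
3. Reduce untemplated addition with 2′-O-methyl groups on the template strand's two 5′-terminal nucleotides.

Check on a urea gel after heating in formamide, since mere dimers should disappear. Long products accumulating late suggest self-priming. For exact ends, use a 3′ HDV ribozyme and gel-purify.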